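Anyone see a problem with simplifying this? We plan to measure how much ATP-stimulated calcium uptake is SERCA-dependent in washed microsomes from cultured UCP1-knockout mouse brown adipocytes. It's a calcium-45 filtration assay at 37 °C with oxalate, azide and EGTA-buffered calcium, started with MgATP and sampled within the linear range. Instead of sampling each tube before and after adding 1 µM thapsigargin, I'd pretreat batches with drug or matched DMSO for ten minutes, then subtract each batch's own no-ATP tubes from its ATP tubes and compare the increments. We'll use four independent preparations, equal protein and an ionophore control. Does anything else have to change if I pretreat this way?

The quantity needed is the part of the ATP-dependent uptake rate that disappears when SERCA is blocked. ATP minus no-ATP in the DMSO batch gives the total, the same subtraction in the thapsigargin batch gives the resistant part, and their difference gives the SERCA contribution. This holds provided pretreatment does not create some other difference that the subtraction misses.

The main candidate is a changed starting calcium load. In intact cells, ten minutes of thapsigargin would drain stores that control cells keep filling. Washed microsomes awaiting MgATP, however, have no sustained energy supply, so neither batch is pumping during pretreatment and both undergo passive leak for the same time. Any drug effect on background binding or passive tracer entry is represented in that batch's own no-ATP tubes. EGTA buffers the external calcium against small releases, and oxalate traps incoming calcium, limiting both back-leak and inhibition by a rising luminal concentration.

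Incomplete inhibition is another possibility, but 1 µM is far above the concentration needed to block SERCA at ordinary assay protein levels, and preincubation gives the drug time to bind before transport starts. Loss of activity during the wait and solvent effects are shared with the matched DMSO batch. Mitochondrial contamination deserves consideration in brown adipocytes, especially when UCP1 is absent and cannot dissipate the membrane potential. Azide inhibits both respiration and mitochondrial ATP hydrolysis, though, and residual thapsigargin-insensitive transport would appear in both arms and cancel from their difference.

Giving up the comparison within each tube costs a little pairing, but splitting each of four preparations at equal protein retains the pairing that matters biologically. Parallel tubes also measure both rates over the same linear interval, whereas sequential addition could confuse natural slowing with inhibition. The ionophore control already establishes whether the retained counts are inside vesicles.

The pretreatment design therefore measures the intended quantity, and it can go ahead as described, with the SERCA-dependent fraction for each preparation given by one minus the ratio of the thapsigargin increment to the DMSO increment.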